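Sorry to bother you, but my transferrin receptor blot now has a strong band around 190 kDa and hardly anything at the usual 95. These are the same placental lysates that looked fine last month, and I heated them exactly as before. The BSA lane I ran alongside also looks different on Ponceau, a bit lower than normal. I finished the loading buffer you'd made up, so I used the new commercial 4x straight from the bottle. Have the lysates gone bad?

Your lysates are probably fine. The new buffer almost certainly lacks reducing agent, as many commercial ones do. Transferrin receptor is a disulfide-linked dimer of about 190 kDa, and unreduced BSA stays compact and runs faster, so both changes fit.

1. Check the label, then add fresh DTT to 50 to 100 mM final. Alternatively, add 100 µL of beta-mercaptoethanol to 900 µL of the 4x.
2. Heat as before. You can also rescue the samples you've already mixed by adding reductant and reheating.
3. Run one lysate with and without reductant. The reduced lane should return to 95 kDa.

If some dimer persists, try a new reductant stock and heat a few minutes longer. Freezing single-use aliquots of 1 M DTT makes it easy to add on the day.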